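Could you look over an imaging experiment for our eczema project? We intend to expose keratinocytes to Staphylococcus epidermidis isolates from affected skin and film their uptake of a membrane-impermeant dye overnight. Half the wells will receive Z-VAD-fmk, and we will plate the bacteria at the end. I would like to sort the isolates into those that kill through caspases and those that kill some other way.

Add caspase-deficient keratinocytes, and film them beside matched normal cells exposed to each isolate with no inhibitor present. This is the first thing to try, since reduced death would show that caspases are required. A glowing caspase reporter would show only that they are active.

The inhibitor cannot do the sorting alone. Z-VAD-fmk also inhibits purified staphopain A, a protease with which S. aureus hastens epithelial death. S. epidermidis secretes a related cysteine protease, EcpA. Whether the drug acts on a bacterial enzyme in your cultures is an open question, so your design should work either way. Plating will not answer it, because bacteria can lose a damaging activity and remain just as numerous.

Keep the drug wells, and score any reduction in dye uptake as "Z-VAD-fmk-sensitive". Use the whole film, as a delay in death could disappear by the last frame.

Give your isolate table separate columns for drug sensitivity and for reduced killing of deficient cells, and assign isolates to the caspase-dependent group from the second column.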